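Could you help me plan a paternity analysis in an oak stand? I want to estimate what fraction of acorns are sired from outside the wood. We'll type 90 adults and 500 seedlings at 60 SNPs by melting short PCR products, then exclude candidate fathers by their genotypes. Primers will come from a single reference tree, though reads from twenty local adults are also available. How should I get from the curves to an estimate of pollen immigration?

Primers designed from one tree will probably cover variants in your stand, and that needs attention before any paternity calculation. In pummelo, heterozygotes that are also heterozygous under a primer can give distorted curves, even with the variant at the 5' end. Anticipate this in oak. A heterozygous father miscalled as a homozygote could be wrongly excluded, inflating your immigration estimate.

1. Align the local reads and keep both primers clear of variants throughout their length. Design surplus markers.
2. Try each assay on about two dozen diverse adults, examining normalised and derivative curves. Confirm all curve groups, apparent homozygotes included, by sequencing with outside primers.
3. Keep watching the seedlings, since outside pollen may bring new variants. Leave unusual heterozygote curves unscored and repeat them with controls for all three genotypes.
4. Replace any marker whose extra shape recurs. This removes ambiguous assays, although a lower error rate is unproven, so still allow for genotyping error in your paternity model.

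Then estimate immigration from seedlings lacking a compatible local father, correcting for chance matches and using only the markers that passed.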